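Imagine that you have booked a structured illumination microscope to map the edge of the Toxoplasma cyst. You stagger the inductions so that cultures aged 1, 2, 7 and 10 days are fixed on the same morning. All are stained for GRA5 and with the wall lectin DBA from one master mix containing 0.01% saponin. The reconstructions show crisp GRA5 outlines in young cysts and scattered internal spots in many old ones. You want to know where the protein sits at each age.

Your microscope can only resolve what the staining has left behind. As cysts mature, peripheral GRA5 becomes easier to extract, and even this mild mix can remove it. Changing membrane cholesterol might be the reason, but that is unproven. A shared master mix can thus create an apparent journey inward.

So we prepare three coverslips at every age, all fixed for 10 minutes with 4% paraformaldehyde and quenched with 0.1 M glycine. The crucial one sees 0.01% saponin for 10 minutes and never sees detergent again, whether in block, antibody, lectin or wash. That coverslip tells us whether GRA5 is at the edge.

We pay for this preservation with access, because DBA will not show walls aged one to three days. Our second coverslip therefore gets 0.01% saponin during a 30-minute room-temperature block and throughout staining, revealing walls on days two and three. Our third gets 0.2% Triton X-100 on that same schedule. It reveals the day-one wall and deliberately extracts GRA5.

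At the microscope, search by transmitted light and confirm with a bradyzoite marker, or you will overlook young pulsed cysts. For each preparation and age, count outlined cysts and divide by all cysts imaged. Wherever DBA is visible, mask the cyst at its widest, measure inward in one-pixel shells, subtract background, and normalize each channel to its peak. A GRA5 peak on or just beyond the lectin peak suggests wall or membrane. Do not assume that your sharper optics separate the two.

Now compare the preparations. An outline that survives brief saponin but disappears with prolonged exposure points to extraction. Be cautious about the interior, since darkness may mean poor access, and spots may be dislodged or newly reachable protein.

Finally, proteins differ, and the evidence covers one strain in fibroblasts, without longer fixation or brain cysts. Test your own target at both extremes of age before booking the full session.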